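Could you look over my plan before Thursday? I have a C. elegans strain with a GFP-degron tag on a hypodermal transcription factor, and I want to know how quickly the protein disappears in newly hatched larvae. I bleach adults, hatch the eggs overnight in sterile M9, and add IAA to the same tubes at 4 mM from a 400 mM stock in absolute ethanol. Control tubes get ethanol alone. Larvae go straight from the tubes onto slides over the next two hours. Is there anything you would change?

Go ahead with IAA as planned. A dose of 4 mM deserves a second look when worms depend on a growing E. coli lawn. Lawns appear to grow less well on IAA or NAA from ethanol stocks than on the water-soluble salt K-NAA, so treated animals can end up underfed. Your larvae stay in sterile buffer, however. Neither group has any food, so the auxin cannot create a difference in food supply.

Give the control tubes 1% ethanol, which is 100% × 4 mM ÷ 400 mM. Image both groups at 0, 30, 60 and 120 minutes with identical microscope settings. Outline the hypodermal nuclei, because whole-animal measurements include gut autofluorescence and can understate depletion. Subtract the background, then divide each value by the mean of the ethanol controls at that time to get the fraction remaining.

Also image untreated tagged larvae with and without TIR1, since the receptor alone lowers some targets. You can then report the time course as the response of unfed larvae to 4 mM IAA.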